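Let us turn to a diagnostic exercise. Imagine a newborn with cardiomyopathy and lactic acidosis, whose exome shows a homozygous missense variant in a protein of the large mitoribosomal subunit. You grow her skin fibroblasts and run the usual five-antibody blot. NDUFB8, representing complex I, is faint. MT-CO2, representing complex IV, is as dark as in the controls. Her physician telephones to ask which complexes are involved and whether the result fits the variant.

Measure complex IV activity and blot COX4 on a separate membrane before you answer. You would expect a faulty mitoribosome to deplete MT-CO2, which it makes. Yet that band can persist, even in fatal disease, while nuclear-encoded COX4 and activity fall. A combined deficiency then passes for isolated complex I deficiency. We have too few cases to say how often, so test her cells. Activity below the reference range means deficient, and "spared" requires normal activity plus several normal subunits. Meanwhile, tell her physician that the dark band does not count against the variant.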